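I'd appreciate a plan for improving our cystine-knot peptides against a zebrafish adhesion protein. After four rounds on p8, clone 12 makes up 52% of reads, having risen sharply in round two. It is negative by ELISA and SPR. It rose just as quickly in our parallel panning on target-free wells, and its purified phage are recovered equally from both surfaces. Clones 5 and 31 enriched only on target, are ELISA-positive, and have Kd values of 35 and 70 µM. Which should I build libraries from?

Build them from clones 5 and 31, and set clone 12 aside.

With hits this weak, I would consider keeping an assay-negative clone if the target appeared to be driving its early rise. Multivalent p8 display can enrich interactions below the reach of ELISA and SPR, and these sometimes make excellent starting points. However, clone 12 enriches and is recovered just as well without your protein. Its abundance therefore supplies no evidence of target binding. A propagation advantage or retention on the wells would explain it, and the ordinary reading of your negative assays stands.

For the two confirmed binders, replace each non-cysteine position individually with NNK and pan the pooled variants for about two rounds to see which residues matter. Then preserve the binding loops while fully randomizing each untouched loop in its own p8 library.

Move about ten improved clones to p3, and use those exceeding twice ELISA background for further maturation. If none qualifies, continue on p8. Make your final choice from SPR measurements on several folded synthetic peptides.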